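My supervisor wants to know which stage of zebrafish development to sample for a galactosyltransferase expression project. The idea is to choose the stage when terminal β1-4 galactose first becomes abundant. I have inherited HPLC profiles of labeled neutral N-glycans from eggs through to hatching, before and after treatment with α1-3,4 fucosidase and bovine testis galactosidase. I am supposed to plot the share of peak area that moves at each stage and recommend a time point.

That plot would show digestibility, which may differ from galactose content. Zebrafish egg glycans can carry a β1-4 galactose on top of the Lewis x galactose, and this cap defeats both enzymes even when ordinary controls work. If capped glycans give way to uncapped ones, I could report the arrival of a sugar that was there all along.

Before choosing a stage, I need masses for the unmoved peaks. I will flag any with more hexoses than three mannoses plus one galactose per antenna, then look for Hex2HexNAc1dHex1 fragments by MS/MS. Neither clue proves linkage. For that I want a β1-4-specific galactosidase shown to cut a known Galβ1-4Gal glycan, followed by fucosidase and galactosidase again, with each loss checked against inactive-enzyme controls. Authentic standards or methylation analysis and NMR are my fallback. The moving peaks need a linkage check too, since the bovine enzyme accepts β1-3.

I know of no correction factor, so I will plot present, absent and unresolved area separately. If the unresolved share could erase the rise, I cannot recommend a stage yet.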